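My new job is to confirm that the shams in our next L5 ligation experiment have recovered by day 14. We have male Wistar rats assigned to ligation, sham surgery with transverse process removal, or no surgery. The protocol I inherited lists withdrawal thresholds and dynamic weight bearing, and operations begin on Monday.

Both measures can normalize while the operated paw still overreacts to painful forces. I will therefore grade reactions from 0 (none) to 4 (licking or biting) with filaments up to 100 g, preoperatively and on day 14. Each time, I will integrate max(mean score − 1.2, 0) from the preoperative force scoring 1.2 to 100 g. Recovery requires the confidence interval for the sham-minus-naive difference in area change to exclude a meaningful excess. Findings vary between labs, so I need to check our own rats.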